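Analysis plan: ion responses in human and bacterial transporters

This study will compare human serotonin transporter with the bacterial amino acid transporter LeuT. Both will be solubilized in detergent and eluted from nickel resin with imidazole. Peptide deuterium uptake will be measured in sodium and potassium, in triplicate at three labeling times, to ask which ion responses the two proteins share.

Each protein will be dialyzed into each ion buffer before labeling. Matched dilution is insufficient, since serotonin transporter samples containing imidazole show extra exchange in potassium with little change in sodium. LeuT may or may not share that behavior, and will be dialyzed as an inexpensive safeguard against a false species difference or resemblance.

No peptide will be excluded by location, because real ion responses overlap the affected regions. A response will be called shared only when aligned regions change in the same direction, beyond replicate error, in both dialyzed proteins.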